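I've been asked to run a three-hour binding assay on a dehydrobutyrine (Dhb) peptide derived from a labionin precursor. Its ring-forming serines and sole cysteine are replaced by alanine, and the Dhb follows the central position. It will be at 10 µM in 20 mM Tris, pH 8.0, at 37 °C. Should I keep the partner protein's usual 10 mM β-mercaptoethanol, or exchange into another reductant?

Disulfide-linked peptide dimers would be the usual worry, but there's no cysteine left to form them.

What catches my eye is an electrophile sharing a tube with excess nucleophile, since a group's surroundings can turn a negligible reaction into a major one. Next to labionin, this Dhb can become over 70% thiol adduct in five hours, probably because the ring distorts it.

That takes a closed ring, though, and the alanine replacements make mine linear. Linear Dhb is a poor acceptor, with no detectable addition over five hours at this thiol concentration, pH and temperature. My incubation is shorter still. I'll keep the β-mercaptoethanol and run the assay in the usual buffer.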